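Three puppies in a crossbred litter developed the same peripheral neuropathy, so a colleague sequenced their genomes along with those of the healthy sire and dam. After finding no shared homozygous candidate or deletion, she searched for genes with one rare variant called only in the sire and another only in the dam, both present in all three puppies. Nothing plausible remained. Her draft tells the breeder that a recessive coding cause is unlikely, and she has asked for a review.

Sending this conclusion now could dismiss a gene whose two damaged alleles were correctly detected in every puppy. The search also required correct calls in both parents, and a carrier can be labeled homozygous reference, especially beside a repeat. Filling in blank genotypes would not repair that error.

She should rebuild the list from the litter, keeping any gene in the genome with at least two rare heterozygous coding or splice-region variants common to all three puppies. The sire's and dam's calls should then be used to phase and order the pairs.

The most important entries to revisit are variants called in neither parent. For each, she should view all five dogs' reads, regardless of genotype quality, and compare alternate counts, depth, strand balance and nearby indels. A parent whose reads resemble the puppies' is probably a carrier, unless unrelated dogs show the same pattern, which suggests an artifact. Low coverage leaves the question open. The longer list will include false leads, so surviving pairs need Sanger confirmation across the family before the breeder is advised.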